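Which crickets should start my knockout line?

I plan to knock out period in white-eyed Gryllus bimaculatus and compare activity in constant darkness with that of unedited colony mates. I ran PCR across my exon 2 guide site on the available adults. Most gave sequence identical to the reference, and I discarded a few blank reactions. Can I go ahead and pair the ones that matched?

Best answer: Count their copies first. This strain can already carry a large period deletion that removes exon 2 and, when homozygous, mimics a knockout. Carriers sequence as wild type because only their intact chromosome amplifies. Run quantitative PCR for exon 2 against a single-copy autosomal reference on every founder of both sexes, including those for controls. Keep ratios near 1 and exclude those near 0.5. Repeat your blanks alongside an unlinked control, since failure at the target alone suggests a homozygote. The allele is documented in just one colony, so test yours.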